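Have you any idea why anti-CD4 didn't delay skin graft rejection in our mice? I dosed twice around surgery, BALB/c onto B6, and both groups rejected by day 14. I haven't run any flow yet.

My best bet is CD8-mediated rejection. BALB/c onto B6 skin is a stringent full mismatch, and anti-CD4 alone often buys little time. Incomplete depletion comes next, especially as you saw no delay at all.

Bleed treated mice now if dosing was recent, or dose a few spares and check three days later. Stain for CD3, CD8 and a noncompeting CD4 clone (RM4-4 if you gave GK1.5), since masking mimics depletion.

If CD4 cells remain, try fresh GK1.5 at 200 µg intraperitoneally three days and one day before grafting, then weekly. If they're gone, add similarly dosed anti-CD8. For longer survival, consider anti-CD154 plus CTLA4-Ig alongside CD8 depletion.

Score grafts daily from bandage removal, because a day 14 check could hide several days' delay.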